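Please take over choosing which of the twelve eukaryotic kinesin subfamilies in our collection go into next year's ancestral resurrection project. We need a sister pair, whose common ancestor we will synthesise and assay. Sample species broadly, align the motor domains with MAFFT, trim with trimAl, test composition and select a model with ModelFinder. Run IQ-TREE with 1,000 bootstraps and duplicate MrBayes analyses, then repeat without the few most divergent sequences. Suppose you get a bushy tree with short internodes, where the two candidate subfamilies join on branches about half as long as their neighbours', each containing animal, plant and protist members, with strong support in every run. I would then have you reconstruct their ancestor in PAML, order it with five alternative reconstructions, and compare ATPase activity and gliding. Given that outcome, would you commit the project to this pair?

A trimmed kinesin motor domain offers roughly 300 positions. On an illustrative internode of 0.03 substitutions per site, only about nine changes record the true branching order. Subfamily stems of roughly 0.4 and 0.8 substitutions per site would then add about 120 and 240 changes each. Much of the original signal would be overwritten, and because many positions tolerate only a few amino acids, coincidental matches could rival what remains.

The candidates' short branches look reassuring, since they are unlikely to attract each other through convergence. However, if the faster subfamilies are drawn together, the two slow ones are left side by side, resembling each other because both retain ancestral residues. A twofold difference in length across short internodes makes this plausible, although it does not prove the pairing false.

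The planned checks do little to separate these explanations. Bootstraps and duplicate Bayesian runs can consistently support an error shared by their models. Removing a few divergent sequences leaves the long stems of whole subfamilies in place. Composition tests examine differences between sequences, while a default ModelFinder search omits mixtures that describe amino acid preferences at individual sites. Sparse sampling is a lesser worry, since animal, plant and protist members indicate that both subfamilies are ancient, but age does not make them sisters.

The assays would not expose a mistake either. All six proteins would be inferred on the same topology, and a sequence resembling a kinesin consensus could hydrolyse ATP and move microtubules without representing the intended ancestor.

The risk of a false pairing is substantial enough that the project should not yet be committed, although the pair may prove real. First, reanalyse with a site-heterogeneous model such as LG+C60, removing the fast subfamilies in turn. Second, simulate alignments under that model on rival trees that separate the candidates but preserve the unequal rates, and run the original pipeline on them. Order the genes only if the pairing survives reanalysis and rarely arises falsely.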